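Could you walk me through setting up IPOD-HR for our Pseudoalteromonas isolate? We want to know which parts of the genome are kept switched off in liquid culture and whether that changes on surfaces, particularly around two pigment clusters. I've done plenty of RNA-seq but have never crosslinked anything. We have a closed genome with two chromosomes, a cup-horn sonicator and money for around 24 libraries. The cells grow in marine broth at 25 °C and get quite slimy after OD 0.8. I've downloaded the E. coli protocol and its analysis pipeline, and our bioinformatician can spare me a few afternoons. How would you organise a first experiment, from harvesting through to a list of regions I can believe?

I'd run liquid and surface cultures in triplicate, each with input, interphase and RNA polymerase ChIP libraries. That uses 18, leaving six for matched RNA-seq.

- Pilot lysis, digestion and ChIP first. Check that the polymerase antibody recognises your isolate, or tag RpoC.
- Harvest liquid cultures around OD 0.4, before the slime. Grow surface cells on filters over marine agar for quick resuspension. Take RNA samples before adding drugs.
- Start with 150 µg/mL rifampicin for 10 minutes, checking polymerase runoff by ChIP-qPCR.
- Transfer quickly into artificial seawater with rifampicin, because peptone consumes formaldehyde. Fix with 1% formaldehyde for 5 minutes in a hood, quench with glycine, wash and freeze.
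- Lyse, digest with DNase I to roughly 100 to 200 bp and split three ways. Use pH 8 phenol for the interphase, and include an uncrosslinked control to reveal DNA trapped by slime. If it does, harvest earlier and wash more.
- Reverse crosslinks overnight at 65 °C and sequence 10 to 20 million pairs each.

Have your bioinformatician run the pipeline's example data first, then check copy number correction for each chromosome and mask repeats. Call negative domains too, by rerunning on scores multiplied by −1, because silencer-bound DNA is depleted from the interphase in some species. Silent AT-rich islands should show which way your isolate behaves. Require negative domains to be present before polymerase subtraction, which can itself create troughs.

Believe domains that recur across replicates, survive polymerase subtraction and contain little RNA. Confirm pigment cluster changes by RT-qPCR in fresh cultures, including stationary liquid cells to control for growth phase.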